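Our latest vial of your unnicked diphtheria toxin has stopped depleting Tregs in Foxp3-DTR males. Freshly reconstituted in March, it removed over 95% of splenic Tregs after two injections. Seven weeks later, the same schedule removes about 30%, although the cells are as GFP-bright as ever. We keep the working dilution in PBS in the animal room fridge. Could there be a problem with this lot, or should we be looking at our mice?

I'd suspect the fridge dilution before the lot or the mice. Dilute toxin in plain PBS sticks to plastic and loses activity over weeks, and your March result shows that this vial started out potent. Unchanged GFP argues against lost receptor expression, since the standard line expresses a DTR-GFP fusion.

To check, give two or three males per group the old dilution, freshly prepared toxin or PBS. Use an unthawed March aliquot if you have one, or otherwise a new vial, ideally from the same lot. Keep your usual schedule (typically 25 to 50 µg/kg intraperitoneally on two consecutive days), dose by current weight, and count splenic Tregs 24 hours after the second injection. Use previously untreated mice, because repeated courses can raise neutralizing antibodies.

If fresh toxin restores depletion, inactivate and discard the old dilution. Don't compensate with a higher dose, as its potency will keep drifting. If a frozen aliquot also fails, recheck the dilution arithmetic and injection technique, then try a new vial. If that fails too, confirm genotypes and send us the lot number and results.

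From now on, reconstitute gently to about 1 mg/mL and store single-use aliquots at −80 °C in low-binding tubes. Dilute on the day of injection, keep the tube on ice and don't save leftovers.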